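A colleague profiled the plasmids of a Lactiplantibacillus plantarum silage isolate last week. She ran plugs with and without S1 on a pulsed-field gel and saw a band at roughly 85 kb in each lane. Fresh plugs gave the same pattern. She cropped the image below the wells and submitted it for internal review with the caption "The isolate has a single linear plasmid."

The caption should read "at least one plasmid, possibly linear." A circle of similar size could remain in the untreated well and overlap the visible plasmid after S1, on every repeat.

She should identify candidate replicons by sequencing, then hybridize a unique probe for each to both lanes, keeping the wells. Signal shifting from well to band exposes a retained circle.

Linearity also needs testing, as certain circles band untreated. A single cut well clear of the presumed ends gives two shorter fragments if the plasmid is linear and one full-length fragment if circular.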